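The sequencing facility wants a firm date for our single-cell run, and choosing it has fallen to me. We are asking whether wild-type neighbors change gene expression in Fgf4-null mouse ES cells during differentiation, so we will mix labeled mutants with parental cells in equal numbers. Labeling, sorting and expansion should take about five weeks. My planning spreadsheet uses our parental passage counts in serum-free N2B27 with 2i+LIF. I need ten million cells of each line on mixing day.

A date read straight off that spreadsheet could arrive with too few mutants to mix. Five weeks is prolonged culture, and in serum-free 2i+LIF that can sharply reduce Fgf4-null proliferation. I cannot reason the risk away by saying MEK is blocked already.

So the mutants go onto fibronectin immediately, in medium with 10% fetal bovine serum, 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. I will treat their parental partners likewise to match histories. Both must leave serum at least a full day before mixing, or its signals could hide the communication we want to detect.

I will book once I have recent mutant counts. With S cells available and F-fold expansion per passage, I need ln(ten million/S)/ln(F) passages, rounded up. To that time I will add serum withdrawal, differentiation and some slack.

Only informal experience in one background supports this concern, so our line may differ. A running plot of cumulative doublings for each line will show me whether the booking needs to move.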